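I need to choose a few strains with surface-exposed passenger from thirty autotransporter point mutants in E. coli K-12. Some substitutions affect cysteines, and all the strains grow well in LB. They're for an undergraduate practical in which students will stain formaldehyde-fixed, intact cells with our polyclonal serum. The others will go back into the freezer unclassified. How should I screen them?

Comparing mutants with one antibody raises the possibility that a changed shape will conceal its binding sites. Indeed, one substitution can leave an exported passenger completely unstained, probably for that reason, even though it blots normally. Anyone calling such a mutant export-defective would need an independent test.

That error matters only if you interpret the negatives or lose something useful among them. Your students will use this very stain, so an exported but invisible mutant would be no use to you anyway, and positive staining remains good evidence of export.

Simply fix and stain all thirty by the class protocol, with the usual wild-type and empty-vector controls, and keep the brightest.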